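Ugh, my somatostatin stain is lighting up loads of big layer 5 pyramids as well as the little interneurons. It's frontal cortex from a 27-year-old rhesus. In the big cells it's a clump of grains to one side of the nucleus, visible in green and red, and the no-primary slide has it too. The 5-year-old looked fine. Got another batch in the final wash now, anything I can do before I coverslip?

That's almost certainly lipofuscin, given the age, both channels and the no-primary result, and you can quench it now.

Mount the sections, dip in 70% ethanol, then apply filtered 0.1 to 0.3% Sudan Black B in 70% ethanol for 5 to 10 minutes. Rinse briefly in 70% ethanol, wash in detergent-free PBS and coverslip in aqueous medium, since xylene strips the dye. Try one section first, leaving the rest in cold PBS, and shorten the treatment if the interneurons dim.

TrueBlack (1:20 in 70% ethanol, 30 seconds) gives less far-red background. Otherwise, use 5 mM copper sulfate in 50 mM ammonium acetate, pH 5, for 30 to 60 minutes.

Treat the no-primary control and young animal identically, and exclude any remaining grains that glow in both channels.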